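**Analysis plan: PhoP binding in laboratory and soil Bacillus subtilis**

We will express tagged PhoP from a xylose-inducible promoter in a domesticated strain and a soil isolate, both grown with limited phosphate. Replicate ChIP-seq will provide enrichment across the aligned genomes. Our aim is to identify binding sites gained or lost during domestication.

**Rationale.** For inducible CovR in group B Streptococcus, one low dose can make shared sites seem strain-specific, and a higher dose reduces the discrepancy. Phosphorylation is one candidate explanation, alongside protein level and ChIP recovery. Reports on phosphorylation and binding differ across labs, so we will check for the effect with PhoP.

**Design.** Both strains will receive a low and a high xylose dose, chosen by titration, with untagged and uninduced controls. Before sequencing, replicates will undergo Western blotting, Phos-tag analysis and ChIP-qPCR. The qPCR panel will cover sequence-identical promoter and non-promoter sites, including weak ones, and an unbound locus.

**Classification.** Sites exceeding fourfold enrichment at an irreproducible discovery rate below 0.05 in each strain, at either dose, will be shared. We will compare enrichment per site, analyzing promoters separately. Subthreshold signals above onefold will remain unresolved. Any proposed gain or loss will be reviewed against phosphorylation, gene content and sequence.

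**Sequencing decision.** If all preliminary measurements match within replicate variation, one dose will suffice. Unequal abundance will be corrected and retested. If phosphorylation or enrichment differs, we will sequence both doses.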